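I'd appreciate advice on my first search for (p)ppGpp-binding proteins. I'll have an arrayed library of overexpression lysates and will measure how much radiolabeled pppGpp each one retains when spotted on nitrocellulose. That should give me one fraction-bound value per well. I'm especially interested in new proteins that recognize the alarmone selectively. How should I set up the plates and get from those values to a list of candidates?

A well's score in this kind of screen depends on the rest of its plate, and the ranking can change sharply when unlabeled GTP is added. Many hits disappear, while a real target that just missed the cutoff can become one of the strongest. If you test specificity only on plain hits, you will never examine that protein.

Divide your lysates for two full passes with about 0.2 nM ³²P-pppGpp. Leave competitor out of one and put 100 µM GTP in the other. Treating each plate and condition separately, calculate Z = (fraction bound − plate mean)/plate standard deviation. Keep wells above 2.5 in either pass, without requiring both. Those that survive or emerge with GTP are your candidate selective binders, and those that vanish may bind GTP too.

I can't promise extra targets, as the gain is known only for PurR. Lower background is the probable explanation, but run-to-run variation has not been excluded. Even so, run both passes, and take candidates from each through binding curves with purified protein.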